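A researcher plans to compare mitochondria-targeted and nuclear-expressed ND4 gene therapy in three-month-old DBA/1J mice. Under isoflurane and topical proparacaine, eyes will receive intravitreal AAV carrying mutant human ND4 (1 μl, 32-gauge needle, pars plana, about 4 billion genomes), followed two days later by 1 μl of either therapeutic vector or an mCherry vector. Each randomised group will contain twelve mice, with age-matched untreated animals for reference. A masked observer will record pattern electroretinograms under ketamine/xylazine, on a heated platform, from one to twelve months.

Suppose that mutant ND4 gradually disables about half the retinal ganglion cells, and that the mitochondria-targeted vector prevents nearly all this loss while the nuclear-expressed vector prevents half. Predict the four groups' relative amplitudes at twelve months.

Each treated eye receives two injections in two days, and 1 μl is substantial for a mouse vitreous of roughly 5 μl. Each injection briefly raises pressure and can cause mild inflammation. Because the pattern electroretinogram depends on ganglion cell function, it is reasonable to ask whether the procedure itself lowers the amplitude.

To change the prediction, that injury would have to be large and lasting, or differ between groups. The pressure rise normally settles within minutes, and mild inflammation within days to weeks, whereas the endpoint is a year away. A fine needle through the pars plana largely spares the retina, and an occasional lens injury or detachment affects an individual eye. Moreover, the mCherry group receives the same two injections as both therapy groups, so any residual cost is shared and cannot create their ranking. At most, it would leave all three slightly lower against the untreated animals, which is minor beside the loss of half the ganglion cells.

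The amplitudes should therefore follow the proportion of working cells. Taking amplitude as approximately proportional to that number, and setting age-matched untreated mice at 100% to allow for normal ageing, the rough expectations are these.

| Group | Amplitude at twelve months |
|---|---|
| Untreated | 100% |
| Mutant ND4 plus mitochondria-targeted vector | 90–100% |
| Mutant ND4 plus nuclear-expressed vector | About 75% |
| Mutant ND4 plus mCherry | About 50% |

The nuclear-expressed vector prevents half of a 50-point loss, which places it midway between the mCherry and untreated groups. With twelve mice per group, the mCherry deficit and its rescue by the mitochondria-targeted vector should be clear, while the smaller steps between neighbouring groups will be less sharply resolved. Mice given the mitochondria-targeted vector will probably be indistinguishable from untreated mice.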